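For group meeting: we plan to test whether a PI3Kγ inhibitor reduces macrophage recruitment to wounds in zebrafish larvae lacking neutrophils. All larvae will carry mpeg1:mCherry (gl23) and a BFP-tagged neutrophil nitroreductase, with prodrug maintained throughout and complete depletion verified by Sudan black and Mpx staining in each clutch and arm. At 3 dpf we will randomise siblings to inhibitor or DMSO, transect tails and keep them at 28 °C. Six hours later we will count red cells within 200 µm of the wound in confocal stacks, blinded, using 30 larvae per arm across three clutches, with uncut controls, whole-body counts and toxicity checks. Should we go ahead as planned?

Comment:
We should first ask whether there will be enough cells to show a reduction. Six hours after transection at 3 dpf, we might expect fifteen to twenty-five macrophages near the cut. If larvae vary by about a third of the mean, thirty per arm gives a standard error on the difference of roughly nine percent, so a drop of a quarter should usually be detectable. Losing neutrophils may lower the baseline somewhat, but macrophages respond directly to injured tissue. At a micron or two per minute, they can travel several hundred microns in the time allowed, enough to enter our window from well outside it.

The dead neutrophils deserve a thought, because macrophages will eat them. A larva this age has perhaps one or two hundred neutrophils and a broadly similar number of macrophages, so the load is on the order of a corpse or two per cell, which is unlikely to immobilise the population. Both arms undergo the same ablation, and the swallowed tag is blue, so it cannot add red objects to our count. Nor are returning neutrophils a plausible explanation for a difference, with prodrug present throughout and two stains checking every arm.

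Could the red cells be something else, or simply be scarcer overall after treatment? The mpeg1 promoter also labels some B cells in older fish, but those appear weeks after our experiment. mCherry is stable enough that six hours of altered transcription would hardly dim a cell, and a couple of dozen cells can be separated in confocal stacks. If inhibitor and prodrug together killed enough macrophages to mimic a sizeable recruitment defect, our whole-body counts and toxicity checks should show it, while uncut tails reveal any shift in resident cells.

None of these effects looks both large enough to mislead us and able to escape the controls we already have. We are fairly confident that the design answers our question about neutrophil-depleted larvae, and we will go ahead as planned.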